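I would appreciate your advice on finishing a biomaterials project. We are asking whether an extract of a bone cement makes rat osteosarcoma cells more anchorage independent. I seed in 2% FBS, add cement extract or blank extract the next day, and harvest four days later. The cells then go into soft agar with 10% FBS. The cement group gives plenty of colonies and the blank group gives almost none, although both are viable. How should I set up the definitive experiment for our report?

The most important addition is a blank group grown in 10% FBS before harvest. Days in reduced serum can nearly eliminate colony formation by capable cells, even when the agar supplies full serum. Your extract might therefore be maintaining an ability that the blank cells temporarily lack. Keep the 2% blank as well, since using only a full-serum reference could conceal a real extract effect.

1. Pilot untreated cells after five days in each serum concentration, and use the colony counts to choose density and imaging settings. Support for this effect is qualitative and comes from one human line, with no established threshold or duration. If your two cultures perform alike, your original pair is enough.
2. Otherwise, prepare blank and cement extract groups at both 2% and 10% FBS. Seed directly into the assigned serum and match all timings, because attachment or recovery in full serum might shift the baseline.
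3. Collect every group the same way into 10% FBS and count viable cells three times. Do not exclude large, granular cells, which may contribute colonies.
4. Plate equal viable numbers in triplicate. For a 96-well plate, start with 5,000 cells in 100 µL of 0.35% low-melting agarose over 50 µL of 1% agarose, with 10% FBS in both layers.
5. Score all groups together between days 10 and 20. Efficiency is colonies divided by viable cells plated. Report extract minus blank at each serum level, since dividing by a nearly empty control gives erratic ratios.
6. Read the 10% blank first. If it grows and the viable 2% blank does not, the assay works and preculture explains the empty wells. If both fail, examine viability, the gel, and the line's competence.

Should the extract group surpass only the 2% blank, limit your claim to that condition. An increase at both levels would support a more general promotion of anchorage-independent growth.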